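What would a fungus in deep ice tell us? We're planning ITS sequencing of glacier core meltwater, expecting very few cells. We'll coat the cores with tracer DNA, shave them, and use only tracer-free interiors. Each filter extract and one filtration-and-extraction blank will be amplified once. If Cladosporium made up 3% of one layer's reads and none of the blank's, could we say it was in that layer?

Best answer: The obvious concern is dirt from the core's surface, which your tracer already addresses. I'd look instead at using one negative to exclude a background that may consist of isolated molecules. When a reagent supplies a template less than once per reaction on average, finding it in one tube and not another is unremarkable.

Bacterial 16S contaminants behave this way. For your fungal reagents it is a suspicion, but a single stray Cladosporium template could be written up as an ancient deposition event.

So the blank's silence wouldn't establish your claim. Test the reagents by splitting a blank extract five ways before PCR. Taxa that come and go would indicate the same problem. If one contaminant dominates all five, find its share in your layer. Accept fungi above that share, leave out those below about a fifth of it, and regard the remainder as likely only when absent from all blanks. Against a contaminant at 30%, your 3% would be left out. That fifth is borrowed from bacterial work, so check it with a diluted, staggered fungal mock community. If there is no consistent contaminant, amplify the layer several times, and believe Cladosporium only if it recurs and the controls don't explain it.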